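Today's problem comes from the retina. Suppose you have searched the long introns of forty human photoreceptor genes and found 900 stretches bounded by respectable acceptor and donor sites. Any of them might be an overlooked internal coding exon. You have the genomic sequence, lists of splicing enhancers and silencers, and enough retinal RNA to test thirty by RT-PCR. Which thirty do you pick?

Score each candidate by how much its motif coverage differs from that of its own flanking introns. A real exon usually has more enhancers and fewer silencers than its surroundings, while most pseudo-exons blend in. If you count only inside candidates, you promote anything lying in a uniformly favorable region and overlook exons that stand out locally. You lose the most with silencers.

Here is the procedure. Use hexamer lists that merge several sources, and treat each list separately. First, take the exon's sense strand and remove three nucleotides from each end. Second, step over the twenty nucleotides before the exon and the six after it, since splice signals bias their composition, and take the next hundred on each side. Flag exons under 46 nucleotides or introns under 126 as outside the established range.

Third, scan the three pieces separately and mark each position that a motif covers, counting overlaps once. Fourth, call the covered fraction De for the exon and Di for the pooled flanks. Fifth, compute (De − Di) / max(De, Di), assigning zero if both are zero.

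Check your code on known exons, which should average roughly +0.25 for enhancers and −0.4 for silencers. Repeat-free pseudo-exons with good splice sites should average near zero. Cross-validate your cutoffs, starting around +0.14 and −0.22. To pick your thirty, try logistic regression on both contrasts and splice-site strength. That combination is untested, so compare it with exon-only scoring on held-out data.

Be careful with antisense Alu elements. Even unspliced copies have exon-like silencer scores, so judge those candidates against Alu pseudo-exons. Remember, too, that young or rarely included exons can score weakly, and that the method does not suit terminal exons or variable boundaries. Finally, the lists were partly derived from exons, which may flatter their performance, so your RT-PCR has the last word.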